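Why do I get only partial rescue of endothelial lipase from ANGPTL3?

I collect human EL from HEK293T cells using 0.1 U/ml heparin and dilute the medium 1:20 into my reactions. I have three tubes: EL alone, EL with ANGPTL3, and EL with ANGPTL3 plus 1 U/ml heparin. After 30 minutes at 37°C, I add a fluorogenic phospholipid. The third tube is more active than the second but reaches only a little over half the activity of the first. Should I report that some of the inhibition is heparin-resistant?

Best answer: You first need a fourth tube, containing EL and heparin without ANGPTL3, incubated for the same time.

Heparin at 1 U/ml can make soluble EL decay faster at 37°C, taking its half-life from around 25 minutes to around 15. The fraction left is exp(−kt), with k = ln(2)/half-life. At 30 minutes, expect about 45% left in untreated EL and 25% with heparin. Complete protection could therefore look just like your partial rescue, even after normalizing to time zero.

I would repeat it this way.

1. Keep carryover equal in every tube. Yours is 0.1/20 = 0.005 U/ml, which should not affect ANGPTL3 inhibition. Check its effect on stability against a heparin-free harvest.
2. Assemble all four conditions on ice. Add heparin before ANGPTL3, since it cannot reverse existing inhibition.
3. Move them to 37°C, because ANGPTL3 works poorly when cooler. Withdraw aliquots at 0, 5, 10, 20, 30 and 60 minutes and chill them.
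4. Read at room temperature, taking the linear slope minus the blank as activity.
5. Fit ln(activity) against time, omitting points near background. The half-life is ln(2) divided by the magnitude of the slope. If the plot bends, interpolate the time to 50% activity. Compare within one preparation.
6. At each time, calculate 1 − (tube 2 / tube 1) for inhibition without added heparin and 1 − (tube 3 / tube 4) for inhibition with it. The second value answers your question.
7. Spike heparin into an incubated EL-only aliquot just before reading. An instant drop suggests assay interference, while a gap that requires incubation indicates faster inactivation.

If protection is complete, tubes 3 and 4 will track together and both decline faster than tube 1. The half-lives above rest on limited evidence with unpurified enzyme at one dose, and the mechanism is unknown, so use your own measured baseline.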